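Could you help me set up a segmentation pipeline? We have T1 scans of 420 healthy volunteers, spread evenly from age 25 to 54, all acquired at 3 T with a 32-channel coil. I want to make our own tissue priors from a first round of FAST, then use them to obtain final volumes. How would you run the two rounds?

Your priors will be pooled model outputs, so consider what the model is told before it sees the data. Estimates shift to accommodate a mistaken expectation, and when many shift together, their mean shifts too. People who probe arteries meet this when their model presumes a surface coat. It reports a short coat even on bare cells, and pooling gives a misleadingly thin layer.

For you, the presumption would come from FSL's standard MNI priors. Seeding with them appears to push labels from gray matter toward white, so you could get smooth, plausible priors and still underreport gray matter. Restricting MNI to initialization does not prevent bias, and some will remain in the average, even with 420 people.

Run the first round without priors, on extracted, bias-corrected brains in native space. Divide the cohort into five-year bands, giving about 70 scans each. Build each band's template by rigid alignment followed by repeated nonlinear registration and averaging, then warp the partial volume maps to it and average each tissue.

For the second round, register the matching priors to each volunteer, supply them with `-A` and `-a`, and add `-P` so that they also inform the final classification.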